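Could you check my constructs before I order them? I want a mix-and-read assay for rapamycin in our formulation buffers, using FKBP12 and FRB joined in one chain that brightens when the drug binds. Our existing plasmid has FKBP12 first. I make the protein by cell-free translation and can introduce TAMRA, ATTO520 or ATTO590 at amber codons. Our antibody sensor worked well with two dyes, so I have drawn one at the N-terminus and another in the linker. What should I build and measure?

Change the order and drop the linker dye. Tryptophan quenches by close contact, so the dye should sit beside FRB, which has four tryptophans, whereas FKBP12 has one. A second dye can shrink the response, possibly because the dyes quench each other whether or not rapamycin is bound. Extra quenching helps only if binding releases it.

Build a short N-terminal tag with one amber codon, a flexible spacer of about eight residues, FRB, about fifteen flexible residues, FKBP12 and a C-terminal purification tag. Try ATTO520 first.

Use 0.5 nM sensor in PBS with 0.05% Tween 20 and 1% BSA at 25 °C. Read it without drug (F0) and two minutes after adding 1 µM rapamycin (Fsat), alongside a solvent control. Read the same concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling, and (Fsat − F0)/(Fden − F0) gives the fraction released. Then titrate and fit a four-parameter logistic curve.

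Plan for brightening of about one and a half times at best, well below the ceiling.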